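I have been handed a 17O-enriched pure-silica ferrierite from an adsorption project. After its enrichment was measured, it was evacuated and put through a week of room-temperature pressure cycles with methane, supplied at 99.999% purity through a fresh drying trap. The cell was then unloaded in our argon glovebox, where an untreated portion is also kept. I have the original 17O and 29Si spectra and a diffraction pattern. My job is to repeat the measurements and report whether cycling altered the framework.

My first question is whether I can still use the recorded enrichment. I could not if this powder had been in liquid water. A little water gets into even hydrophobic silica zeolites, and bonds break and re-form, so a week of stirring can replace roughly a tenth to a half of the oxygen, depending on the framework. Diffraction and silicon spectra can look almost the same afterwards. In that case I would need to remeasure the label and allow extra scans.

This sample went from vacuum to dried methane to argon. It met no liquid water, and methane has no oxygen to offer. There is no reason to apply a loss correction or run a soaking control, so I will do the ordinary comparison.

1. I will evacuate the cycled powder to remove residual methane, and give the untreated portion the same evacuation. That keeps adsorbed gas from shifting peaks or adding to the mass.

2. I will pack weighed amounts of both into matching airtight rotors in the glovebox.

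3. I will record short-flip-angle 17O MAS spectra with the original field, spinning rate, recycle delay and scan count. With a similar mass, I expect similar signal-to-noise.

4. I will divide the integrals by mass and number of scans, then compare intensities, positions and line shapes. A few percent of difference in intensity is within the uncertainty, and I will not interpret it.

5. I will repeat the 29Si spectra, looking for broadening or new silanol-bearing silicon.

6. I will collect diffraction patterns on separate small portions and compare cell parameters and peak widths.

If the two powders agree, I will report no detectable structural change from cycling. If they differ, I will check packing and probe tuning before attributing it to the treatment. The remaining powder goes back into the glovebox with its existing enrichment value.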